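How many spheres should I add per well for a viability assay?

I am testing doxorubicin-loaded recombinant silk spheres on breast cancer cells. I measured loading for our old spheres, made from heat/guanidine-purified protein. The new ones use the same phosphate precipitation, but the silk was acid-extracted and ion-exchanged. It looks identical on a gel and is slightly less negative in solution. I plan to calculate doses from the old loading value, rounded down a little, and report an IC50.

Adjusting an old loading value by solution charge can push your doses the wrong way. Acid-purified silk can form more negative spheres carrying roughly one and a half to two times the drug, making your IC50 look falsely low.

That estimate is tentative, so assay the new batch. Multiply the concentration lost from the loading solution by its volume and divide by sphere mass. Divide each intended drug amount by this value to get sphere mass per well, and measure release separately. Guanidine reprocessing can restore the old appearance, but has not been shown to restore the old loading.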